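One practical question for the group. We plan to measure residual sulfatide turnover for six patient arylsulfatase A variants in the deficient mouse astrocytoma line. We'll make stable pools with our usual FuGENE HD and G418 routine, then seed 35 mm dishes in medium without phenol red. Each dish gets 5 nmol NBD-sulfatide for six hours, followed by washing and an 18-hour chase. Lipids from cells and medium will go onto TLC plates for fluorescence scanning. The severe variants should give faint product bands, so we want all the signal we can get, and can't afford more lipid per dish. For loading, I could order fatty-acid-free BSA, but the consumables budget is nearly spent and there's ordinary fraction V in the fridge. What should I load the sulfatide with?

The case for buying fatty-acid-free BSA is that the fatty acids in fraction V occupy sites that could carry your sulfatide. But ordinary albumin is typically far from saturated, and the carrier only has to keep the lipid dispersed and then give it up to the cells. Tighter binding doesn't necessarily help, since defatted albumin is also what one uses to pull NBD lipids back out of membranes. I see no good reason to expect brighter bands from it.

With the dose fixed, brighter bands have to come from getting a larger share of it inside. Either albumin leaves the cells competing with a soluble carrier for your lipid. You would rather have a carrier that sticks to cells and is swallowed with its cargo. Cationic transfection reagents do that for anionic cargo, sulfatide is anionic, and you already stock FuGENE HD.

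Whether such a mixture beats albumin without harming the cells can only be learned by trying it, and these reagents are not interchangeable. FuGENE HD turns out to work particularly well in this astrocytoma line, giving roughly three to four times the uptake of a BSA complex. Charge pairing is the likely explanation, though it is unproven.

Load with FuGENE HD, then, and order no BSA. Take up each 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, combine it with 1.5 µL reagent, and add it to the dish. Keep your pulse, chase and extraction of the medium as planned, since much of the product leaves the cells. A preliminary dish beside one loaded with fraction V will show whether you get the gain. Include an identically loaded empty-vector pool, so that background isn't mistaken for a severe variant's residual activity.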